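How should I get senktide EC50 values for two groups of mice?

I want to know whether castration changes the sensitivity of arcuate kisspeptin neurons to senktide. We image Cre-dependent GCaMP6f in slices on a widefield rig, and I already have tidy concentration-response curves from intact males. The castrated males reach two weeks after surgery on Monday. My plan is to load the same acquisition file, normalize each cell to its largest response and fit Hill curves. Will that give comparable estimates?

It will only if the plateau comes from the cells. After castration, these neurons can rest severalfold brighter, even with a constitutive promoter and apparently similar indicator protein. Your saved settings may saturate the camera during stimulation, flattening the curve and falsely lowering the EC50.

First pilot your highest senktide concentration in both groups and inspect the raw peak pixels. If no common setting works, keep exposure and gain fixed, dim the light for castrated slices until baseline histograms match, and log the delivered power. Fit only unclipped responses. Evidence for the size of this difference is limited, so let your pilot set the power.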